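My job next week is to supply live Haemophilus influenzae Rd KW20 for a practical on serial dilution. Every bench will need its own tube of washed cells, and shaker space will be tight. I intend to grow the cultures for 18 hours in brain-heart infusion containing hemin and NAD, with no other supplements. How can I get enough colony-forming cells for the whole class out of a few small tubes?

First, I need to raise the broth to pH 9.0. Starting around 7.5 would leave me only about a quarter as many live cells on the morning of the class. The strain grows from the alkaline start and pulls the pH down overnight. My best guess is that the base protects it from its own acid, although it could instead just grow later or for longer.

I'll titrate the broth with 1 M NaOH once it has cooled from the autoclave, then sterile-filter it. Hemin (10 µg/ml) and NAD (2 µg/ml) can wait until I inoculate, as NAD keeps badly at high pH. A 1:25 dilution of log-phase culture into 5 ml, at 37 °C and 250 rpm, will do.

I mustn't enrich the recipe with ornithine. With potE-speF intact, 50 mM takes the overnight count below detection at either starting pH.

I'll rehearse once and work out each bench's share from plate counts, because cloudiness would credit me with dead cells. The preparation sheet will say to start at pH 9.0 and harvest at 18 hours.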